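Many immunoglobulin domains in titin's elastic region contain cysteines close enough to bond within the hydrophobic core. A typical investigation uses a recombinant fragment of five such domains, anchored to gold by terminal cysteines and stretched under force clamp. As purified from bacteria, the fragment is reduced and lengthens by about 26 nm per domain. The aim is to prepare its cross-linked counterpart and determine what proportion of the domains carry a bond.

Proximity is a poor guide to reactivity in a protein core. Peroxide readily oxidizes surface thiols, yet internal pairs may remain largely unchanged for days, probably because the fold excludes it. Copper catalysis can convert most of them overnight.

The fragment is therefore freed of reductants and chelators and incubated overnight with 1 mM CuCl₂ and 0.3% hydrogen peroxide. If an aliquot converts poorly at 4 °C, room temperature is tried. Next, 20 mM TCEP is applied for 30–60 minutes on ice. Burial now becomes useful, protecting the internal bonds while the anchoring thiols are regenerated. Size exclusion into 10 mM HEPES (pH 7.2), 150 mM NaCl and 1 mM EDTA completes the preparation.

Conversion is the share of unfolding steps that are shortened, typically to 6 or 10 nm. Delayed rearrangement steps are excluded, and pulling must also unfold the reduced domains, or the share will be inflated. Experience is limited to a few constructs, so each new one needs an untreated control and checks of mass and aggregation.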